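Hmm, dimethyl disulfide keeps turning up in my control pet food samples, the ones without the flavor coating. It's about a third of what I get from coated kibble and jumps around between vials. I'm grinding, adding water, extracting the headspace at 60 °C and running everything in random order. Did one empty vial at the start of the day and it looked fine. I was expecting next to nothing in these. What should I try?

My first suspect is carryover from the coated samples. Random order would make it erratic, and an empty vial at the start of the day wouldn't reveal it. Check whether the high controls followed coated samples or, if you reuse bars or probes, were extracted with one previously used on coated kibble.

The grinder is the next candidate, because fatty coating sticks to it. The base kibble may also be a real source. Extruded protein ingredients commonly contain dimethyl disulfide, and wetting and heating can generate more through methanethiol oxidation, so your controls may never be near zero.

To separate these, run a water blank, three controls crushed with equipment that has never touched coated kibble, and three controls ground as usual. Finish with a coated sample and two more water blanks. Start with clean sorbent and take every blank through the full extraction, reusing the coated sample's device for the last two with only your normal cleaning.

If the final blanks show a peak that diminishes, you have carryover. Lengthen desorption and bakeout within the sorbent's limits, and put blanks after coated samples. If it persists, check the liner or trap. Similar peaks in all the blanks point instead to the water or sample preparation.

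If only the normally ground controls are high, use a separate grinder, or grind controls first and wash with detergent and then ethanol between batches. Store the two kibbles separately in sealed glass, since the compound also transfers as vapor.

If the blanks are clean but both sets of controls are high, it is probably coming from the kibble. Hold wetted portions at 60 °C for 10 and 60 minutes, then extract identically with deuterated dimethyl disulfide as internal standard. A rising ratio indicates formation, so try 40 °C and keep the time from wetting to extraction constant, including the autosampler wait. A steady ratio suggests a true background. In that case, grind 30 to 50 g to even out pellet variation, and report the coating's contribution relative to uncoated kibble from the same lot.

If the peak stays erratic and you use steel-cored probes, they may be converting some methanethiol to disulfide. This is unproven and results vary between labs, so check whether a spike of methanethiol alone raises the disulfide ratio more with your probe than with a thin-film SPME device and glass-jacketed stir bar used together.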